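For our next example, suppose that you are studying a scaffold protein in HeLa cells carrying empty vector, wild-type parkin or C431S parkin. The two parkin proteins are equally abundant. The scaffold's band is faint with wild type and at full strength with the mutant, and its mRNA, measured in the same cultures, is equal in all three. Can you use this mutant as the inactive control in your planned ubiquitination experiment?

Parkin can lower a protein by repressing its gene or by marking it for destruction. The catalytic mutant becomes misleading when wild type lowers the transcript and the mutant lowers it less, because restored synthesis can then look like blocked degradation. Now look at our RNA values. They are the same in every condition, so there is no repression for the mutant to lose. You can read the blot in the usual way, as a decrease in protein that depends on the catalytic cysteine. Keep C431S as your control and run the ubiquitination experiment.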